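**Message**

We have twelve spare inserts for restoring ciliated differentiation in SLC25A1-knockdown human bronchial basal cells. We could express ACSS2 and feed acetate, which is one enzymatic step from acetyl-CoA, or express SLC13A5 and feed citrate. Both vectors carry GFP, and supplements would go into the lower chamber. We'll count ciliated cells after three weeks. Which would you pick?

**Reply**

Ask whether each option restores the original supply or opens a new one. A new source can boost a metabolite across the cell without helping the reaction you care about, because not every reaction has equal access to it.

Acetate is your new source, whereas citrate rejoins the normal path through ACLY. Choosing acetate could use up your inserts and make a reversible defect look permanent.

Pick citrate. In these cells ACSS2 does raise total acetyl-CoA, but with acetate it drives ciliation even lower. The two routes probably stock different pools, although the overexpression itself could be to blame. Citrate rescues partly, and needs SLC13A5 because basal cells express hardly any.

Use three inserts each for control cells, knockdown, knockdown with transporter, and knockdown with transporter plus citrate. Confirm in spare wells that intracellular citrate rises, and judge success by ciliation.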